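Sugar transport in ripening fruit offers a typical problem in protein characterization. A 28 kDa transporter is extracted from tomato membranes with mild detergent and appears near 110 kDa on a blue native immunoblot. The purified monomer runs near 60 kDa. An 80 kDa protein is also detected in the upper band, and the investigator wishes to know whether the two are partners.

Neither the mass sum nor the shift establishes partnership, because detergent and lipid can roughly double a small membrane protein's apparent size. Spike tagged, purified monomer into the extract, or match its detergent and lipid conditions. If it moves to 110 kDa, the monomer remains a candidate. Run the other protein alone and the reconstituted pair likewise, especially since disordered components can slow complexes or self-oligomerize. Assign the band from these positions, and confirm binding by co-immunoprecipitation. Reports of such shifts vary, so check your own system.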